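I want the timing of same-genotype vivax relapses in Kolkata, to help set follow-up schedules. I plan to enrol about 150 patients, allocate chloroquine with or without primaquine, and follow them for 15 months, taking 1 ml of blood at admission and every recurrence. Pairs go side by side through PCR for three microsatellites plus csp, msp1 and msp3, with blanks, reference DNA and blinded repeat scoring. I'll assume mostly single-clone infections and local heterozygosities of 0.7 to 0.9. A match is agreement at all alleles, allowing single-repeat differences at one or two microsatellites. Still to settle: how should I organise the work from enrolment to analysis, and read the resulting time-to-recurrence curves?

Let's start with what a match is compared against: the chance that an unrelated infection looks identical. At these heterozygosities, each marker matches by chance 10 to 30% of the time, so six independent markers give at worst about 0.07%. Allowing single-repeat differences might raise that to roughly 1%. Even with 50 reinfections, we'd expect fewer than one false match. We'd need something nearer 10% to distort the curves, which would take a common circulating clone. That is unlikely at this diversity, and comparing admission samples between patients checks it at no extra cost.

Next, what differs within a pair? Recurrences may have lower parasitaemia, so allele dropout won't necessarily cancel just because we run them side by side. But in mostly single-clone infections, 1 ml from a patent recurrence provides ample template, and failures should usually be missing bands that we can repeat.

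Would reinfection cancel between arms? With randomisation, exposure should be similar, but primaquine also removes hypnozoites of other genotypes. We therefore can't call every mismatch a reinfection, though that doesn't affect our same-genotype question.

So we can go ahead. We test G6PD before randomising, supervise treatment, and see patients weekly to day 28, then monthly and whenever febrile, recording dates and retreatment. We fix the matching rule beforehand and score blind to arm. For each arm, we plot cumulative incidence of first matching recurrence, treating an earlier mismatched recurrence as a competing event, and show later episodes separately. Matches by day 28 could be recrudescences, so we flag them. Later matches are probable relapses, especially if primaquine suppresses them. Residual chloroquine delays the earliest, so a rise at roughly five to ten weeks indicates short latency, while one around eight to ten months suggests long latency. We concentrate follow-up visits wherever those rises appear.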